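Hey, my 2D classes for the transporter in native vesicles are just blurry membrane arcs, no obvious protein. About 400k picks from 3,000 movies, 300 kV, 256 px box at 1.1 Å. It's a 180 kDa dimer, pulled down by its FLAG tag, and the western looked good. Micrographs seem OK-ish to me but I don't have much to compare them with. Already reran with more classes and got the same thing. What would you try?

My best bet is that the membrane is dominating alignment, which more classes won't fix. The other possibility is that few picks contain transporter, since a good western doesn't tell you the copies per vesicle.

First, inspect 50 or so of your best micrographs, low-pass filtered or denoised. You want thin ice, CTF fits around 4 Å or better and, ideally, resolved leaflets. Look for densities protruding from vesicle edges, and compare with a predicted structure to see how much should stick out.

If you see bumps, hand-pick 500 to 1,000 and train Topaz on them. Your 282 Å box is reasonable, but bin twofold and try a 140 to 160 Å circular mask. Use 100 to 200 classes, about 40 iterations and larger batches if you're in cryoSPARC. If arcs persist, subtract the fitted membrane signal or try excluding frequencies below about 40 Å from alignment. Reclassify any promising classes separately, then run ab initio with several classes.

If you see no bumps, run a Coomassie gel to check that the transporter is a major band, and use anti-FLAG immunogold to estimate occupancy. Low occupancy calls for higher expression or more stringent enrichment. If the protein is abundant but mostly buried, add a Fab or other rigid marker, with detergent or nanodiscs as the fallback.

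If membranes look faint even in thin ice and you froze the FLAG eluate directly, try running it over Superose 6 and freezing the concentrated void peak. This can improve contrast, probably by removing small material that survives the washes, so compare grids from before and after the column.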